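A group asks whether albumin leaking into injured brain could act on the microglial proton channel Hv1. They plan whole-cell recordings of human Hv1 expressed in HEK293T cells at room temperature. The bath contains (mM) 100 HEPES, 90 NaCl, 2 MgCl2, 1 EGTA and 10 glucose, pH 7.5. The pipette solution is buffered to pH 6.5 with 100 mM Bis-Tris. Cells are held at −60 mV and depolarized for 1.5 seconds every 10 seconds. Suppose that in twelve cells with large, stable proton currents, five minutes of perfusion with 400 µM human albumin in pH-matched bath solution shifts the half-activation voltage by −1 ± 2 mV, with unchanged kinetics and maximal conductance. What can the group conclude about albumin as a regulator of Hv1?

A shift of −1 ± 2 mV, with unchanged kinetics and conductance, leaves little room for an effect in this bath. The dose is near plasma levels, and five minutes should be ample for binding at 400 µM. With 100 mM buffer on each side and stable currents, I doubt that pH drift concealed a response.

But albumin could also act by binding something else. Extracellular zinc inhibits Hv1 at submicromolar to micromolar concentrations, slowing opening and shifting activation positive, and albumin binds zinc with a dissociation constant of roughly 100 nM. It could therefore enhance the current by removing an inhibitor.

Could that have happened here? The bath contains 1 mM EGTA, whose zinc affinity at this pH is around nanomolar, and magnesium competes only weakly. Even a micromolar zinc contaminant would be held near picomolar free levels. EGTA outcompetes the added albumin by a hundredfold or more, so the channels were already free of zinc before perfusion began.

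Injured brain has no EGTA, and released zinc could plausibly reach the inhibitory range. If albumin leaked in at just 40 µM, it could pull 1 µM zinc down to a few nanomolar free. Other tissue ligands would lessen that change, and albumin brings some zinc of its own, but only a few percent of its sites are normally occupied. I would expect net removal where zinc is high.

The group can conclude that this albumin preparation has no appreciable effect on Hv1 gating with zinc chelated, but they cannot dismiss albumin as a regulator. I would repeat the perfusion in EGTA-free bath containing about 1 µM zinc, keeping total added zinc constant and confirming inhibition before albumin arrives. I am fairly confident that albumin will speed opening and shift activation negative, although that remains a prediction, and its importance in injured brain depends on the free zinc around the microglia.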